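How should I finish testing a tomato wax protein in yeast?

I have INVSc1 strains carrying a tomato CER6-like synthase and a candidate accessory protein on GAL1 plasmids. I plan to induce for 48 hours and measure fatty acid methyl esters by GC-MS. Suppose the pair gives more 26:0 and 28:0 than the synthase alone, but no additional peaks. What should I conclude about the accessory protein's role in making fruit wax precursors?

The usual approach is to take one galactose harvest and treat its longest chain as the enzyme's limit, but that limit can belong to the expression conditions. In INVSc1, maize ZmKCS5 or ZmKCS6 with GL2 or GL2-LIKE stops at the host's 28:0 after 48 hours under GAL1, although amounts roughly double. The same pairs make 30:0 after 72 hours in glucose under the constitutive GPD promoter. Whether tomato proteins behave this way is not established, so begin with the strains you already own.

1. Stay in INVSc1, a diploid with its native elongase intact. Deleting ELO3 to clear the background is tempting, but the maize pairs fail to extend chains in haploids that lack it.
2. Assemble four strains, carrying empty vectors, the synthase alone, the accessory protein alone and the pair.
3. Add a trace of 30:0 standard to a spare control sample, and confirm that your workup and instrument detect it.
4. Induce all four strains in galactose, and harvest each at both 48 and 72 hours. The controls need the later harvest too, or you could mistake an effect of culture age for an effect of the pair.
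5. Tabulate total very long chain fatty acids and the longest chain separately. If only the pair makes a longer product, keep GAL1 and adopt the harvest time that shows it.
6. If not, move both genes behind GPD on high-copy plasmids. Grow the pair and matching controls in the same host, in selective glucose medium at 30°C for 72 hours. Make all these changes together, since promoter, sugar or time could each explain the maize difference.
7. Score the profiles again. If a longer product is unique to the pair, conclude that your protein helps extend chains. If there is still none, report the change in amount and a ceiling in yeast under the two regimes tested.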